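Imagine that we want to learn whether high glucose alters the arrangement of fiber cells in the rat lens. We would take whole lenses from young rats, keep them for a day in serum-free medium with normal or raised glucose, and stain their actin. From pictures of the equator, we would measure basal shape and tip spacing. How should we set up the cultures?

You might assume that the normal-glucose dish gives you a normal lens. But in young mice, where this is known, a day without serum costs equatorial fibers their hexagonal bases and gives them extra protrusions. You could end up comparing two kinds of distorted tissue.

In those mouse lenses, a mere 1 ng/mL of FGF2 keeps the youngest fibers near normal. Notice that it also suppresses the protrusions that belong on slightly older fibers. Go up to 5–25 ng/mL and the tips pack more tightly, which changes the very spacing we want to measure. So leave the 100 ng/mL recipe to people differentiating explants.

The right dose for rats is not established, so we choose it ourselves. Culture a few lenses in normal glucose with 0, 1 and 5 ng/mL FGF2, and fix a few more straight after dissection. Stain them together with phalloidin. With the labels hidden, score the fibers still anchored at the fulcrum and, separately, those just detached. Then take the lowest dose that best matches the fresh lenses and use it in both glucose groups.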